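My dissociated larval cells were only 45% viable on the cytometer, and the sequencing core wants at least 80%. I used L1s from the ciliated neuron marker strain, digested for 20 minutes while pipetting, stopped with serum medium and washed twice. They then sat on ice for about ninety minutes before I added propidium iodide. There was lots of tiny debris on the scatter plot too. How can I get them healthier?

I'd start with a shorter, gentler digestion and cut the wait on ice. Twenty minutes of continuous pipetting can shear cells that were released early, which would explain both the deaths and the debris.

First, though, recheck your gating, because debris and free nuclei can distort that 45%. Look at PI within the marker-positive singlets, bearing in mind that dead cells can lose GFP and flatter the result. Calcein violet with PI helps separate live cells from fragments.

Assuming you use SDS-DTT and pronase, keep the pretreatment to 2 minutes and wash five times promptly in egg buffer, as leftover SDS kills cells. Use fresh pronase at 15 mg/mL at room temperature, pipetting in short bursts without bubbles. Check a drop every few minutes and stop when most larvae have opened, even if some remain whole. Start looking by 5 minutes, since some strains digest much faster than others. Make sure the egg buffer and medium are about 340 mOsm, since ordinary mammalian solutions are hypotonic for worm cells. Spin at around 500 g for 5 minutes at 4°C, resuspend gently with 0.5% BSA and filter through 10 to 20 µm mesh.

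One pilot will show where you are losing them. Stop aliquots at 10, 15 and 20 minutes, and read each immediately and after 90 minutes on ice. A decline with digestion time points to the enzyme or pipetting, while a decline on ice points to the wait or holding buffer. If all start poorly, suspect the SDS step or osmolarity. Use L1s from an overnight hatch, and aim to reach the cytometer within 30 minutes.

You may not need 80% in the crude prep, as sorting marker-positive, PI-negative cells removes most dead cells and debris. Use a 100 µm nozzle at low pressure, collect into a BSA-coated tube containing medium, and recheck viability afterwards. Ask the core which buffer they accept, since serum and divalent cations can interfere with some kits. If viability stays low, single-nucleus sequencing is the fallback.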